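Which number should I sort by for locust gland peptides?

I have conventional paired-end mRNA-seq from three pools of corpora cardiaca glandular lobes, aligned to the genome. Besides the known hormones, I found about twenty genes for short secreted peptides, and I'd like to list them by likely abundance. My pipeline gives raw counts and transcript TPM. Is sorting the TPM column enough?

Recount each gene using only its coding sequence (CDS), from start codon to stop codon. In short peptide genes, a long 3′ untranslated region (UTR) sometimes holds the bulk of the reads while the CDS has few. Both your columns include those reads, so either could put a scarcely made peptide near the top.

After checking the CDS boundaries against your alignments, add up the aligned bases inside each CDS, counting overlapping mates once, and divide by its length. Divide that depth by the total of the depths for all coding genes, multiply by a million, and average your three pools. Sort on the result.

Next, look at the coverage tracks for your best candidates and any big movers. You want to see reads across the part encoding the mature peptide. If a gene fell because its reads were mainly in the UTR, keep the lower position. Evenly covered genes should stay in much the same order.

How often this happens is unknown, and the fix is reasoned but unvalidated. Mass spectrometry of the released peptides is the best check.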